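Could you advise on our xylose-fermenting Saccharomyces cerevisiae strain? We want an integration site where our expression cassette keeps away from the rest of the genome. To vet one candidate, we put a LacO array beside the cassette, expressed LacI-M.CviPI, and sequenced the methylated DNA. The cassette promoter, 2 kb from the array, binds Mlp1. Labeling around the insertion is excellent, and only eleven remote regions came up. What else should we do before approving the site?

Hold off on approval until you have looked from a second position. Mlp1 binding suggests that your promoter is attached to a nuclear pore. At 2 kb from such an attachment, the enzyme probably has too little freedom to reach most partners, and a well-connected locus can appear isolated. Excellent labeling next door is expected either way.

Make a sister strain with the array 7–9 kb from that promoter, after checking that this does not bring it close to a different Mlp1 peak. Keep the repeat number the same, ideally 256. Give both strains and an array-free control about two hours of weak induction, and apply identical calling thresholds to nucleosome-depleted regions. Then compare the numbers of hits that are interchromosomal or over 30 kb away.

If placement was limiting, expect the list to grow several-fold, possibly more than tenfold. If it stays short with good local labeling, your case for isolation is much stronger. The spacing is a working guide, and local context may matter, so try another offset position if the answer is borderline.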